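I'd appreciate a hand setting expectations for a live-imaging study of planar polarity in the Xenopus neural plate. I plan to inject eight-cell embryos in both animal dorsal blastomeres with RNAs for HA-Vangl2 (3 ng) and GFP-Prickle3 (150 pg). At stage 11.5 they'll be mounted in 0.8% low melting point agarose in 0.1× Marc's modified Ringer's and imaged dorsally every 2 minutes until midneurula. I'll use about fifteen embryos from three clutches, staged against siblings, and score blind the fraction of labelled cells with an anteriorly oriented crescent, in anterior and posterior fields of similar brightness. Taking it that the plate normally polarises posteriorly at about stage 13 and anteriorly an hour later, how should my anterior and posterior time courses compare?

GFP-Prickle3 forms crescents by joining Vangl2 at anterior cell edges, and it reports native polarity only while the added proteins are scarce enough for the cell to sort them. Tags and injected RNA can work well at low doses, but 3 ng of Vangl2 RNA is roughly twenty or more times a reporter dose of tens to about 150 pg. Excess Vangl2 itself disrupts planar polarity and convergent extension.

I would therefore expect GFP-Prickle3 around much of the cortex or in misoriented patches, with low, erratic crescent scores in both fields and probably a short, broad plate. The one-hour posterior lead could be blurred or lost. Matching brightness and staging against siblings will not correct this, because the reporter is disturbing the process you are timing.

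Check whether 3 ng is a typo. Otherwise, titrate from about 25 to 150 pg, choosing a dose that preserves neurulation and matches endogenous Vangl2 staining in fixed, uninjected siblings. At that dose, the posterior curve should rise around stage 13, with the anterior following about 30 frames later.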